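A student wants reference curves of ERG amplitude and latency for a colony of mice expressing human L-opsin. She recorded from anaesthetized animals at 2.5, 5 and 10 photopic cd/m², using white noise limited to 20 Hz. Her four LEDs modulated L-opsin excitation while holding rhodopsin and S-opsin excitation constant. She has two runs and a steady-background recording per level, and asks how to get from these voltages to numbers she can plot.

These voltages arise because each fluctuation in pigment excitation evokes a small, delayed retinal response, and the responses add. Approximately, v(t) = Σ h(τ)s(t − τ) + noise, where s is the modulated pigment's contrast and h is the impulse response. White noise is nearly uncorrelated with its own past, so averaging s(t)v(t + τ) and dividing by the variance of s gives a scaled, smoothed estimate of h.

The pathway that h describes depends on which pigment varies. When rhodopsin is modulated at these luminances in this strain, h can resemble an upside-down cone response of almost full size, and must be kept off the rod curves. Here rhodopsin was constant and L-opsin was driven directly, so ordinary peak picking applies.

She should correlate with L-opsin excitation, take the first 6 ms as baseline, and measure the first trough from baseline and the next peak from that trough. Latencies run from zero lag, and all three levels belong together. Laboratories report mixed results on the reversal, and she can verify her own waveforms against her repeats and noise.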